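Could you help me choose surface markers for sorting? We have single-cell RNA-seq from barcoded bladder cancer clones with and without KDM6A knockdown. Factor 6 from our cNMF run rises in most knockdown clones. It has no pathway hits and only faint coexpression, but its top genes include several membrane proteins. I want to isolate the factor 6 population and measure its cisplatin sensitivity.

First establish that there is a shared population to sort. Factor 6 may collect cells that each express different genes, so any marker would capture only a fraction.

Measure cell-cell correlation among its highest users, and correlate clonal usage with within-clone expression dispersion. Benchmark both against factors refitted to gene-wise shuffled data, then check depth matching and the knockdown arm alone. Seek corroboration from chromatin accessibility entropy.

If the cells are unusually dissimilar and the other checks agree, treat the factor as a variability axis. Compare cisplatin responses between high-usage and low-usage clones instead, without assuming that variability causes any difference.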